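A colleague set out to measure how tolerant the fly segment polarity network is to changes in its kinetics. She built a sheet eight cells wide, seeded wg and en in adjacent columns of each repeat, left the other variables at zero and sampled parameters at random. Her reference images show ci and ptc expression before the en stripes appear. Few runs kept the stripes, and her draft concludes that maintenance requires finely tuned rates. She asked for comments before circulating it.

The conclusion is premature, because the screen also demands that each parameter set survive a start the embryo never experiences. Her images show that ci and ptc are already on. In her simulations, the repressor CN must accumulate from nothing while WG is already signaling. This can turn en on in extra cells, where feedback keeps it on. Sets capable of maintaining stripes are then scored as failures, and the success fraction may be several times too low.

I recommend keeping the same draws and rebuilding the initial state for each one.

First, take ci, CI, CN, ptc and PTC in a single cell, with EN and HH fixed at zero. Set the five derivatives to zero and solve with a root finder, trying several guesses to check uniqueness. A long integration is unreliable because this subnetwork can oscillate. This calculation is the essential change, and it must be repeated whenever the parameters change.

Next, put the solution in every cell outside the en columns, including the wg cells. Keep those five species at zero in en cells. Set wg and WG to 1 in one column per four-cell repeat, and en and EN to 1 immediately posterior. Everything else, including hh, stays at zero. Equilibrating the WG transport pools with wg held at 1 is optional and unlikely to add much.

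Then check which sets could hold the pattern at steady state. Intracellular WG must exceed the half-maximal constant for wg autoactivation in wg cells and remain below it next door, counting imported WG. Extracellular WG reaching en cells must exceed the constant for en activation, and CN in cells without EN must exceed that for en repression. Many sets passing these checks but failing in simulation would implicate the start.

Finally, report success from both starts. The gain varies with the equations and ranges, so she needs to measure her own. The draft should also acknowledge that steady state approximates early expression and that beginning nearer the target makes success easier.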